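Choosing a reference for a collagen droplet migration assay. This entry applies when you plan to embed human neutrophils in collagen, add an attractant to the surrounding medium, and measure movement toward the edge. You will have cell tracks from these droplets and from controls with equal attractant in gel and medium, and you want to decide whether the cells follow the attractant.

Expect slight outward drift in those controls. Subtracting it could mask a weak response. It may be genuine chemotaxis caused by attractant binding to collagen, or a gradient-free bias that ought to be removed; neither is established.

Add droplets without attractant and droplets with attractant only in the gel, and judge direction against both. This is a usable approach, with no demonstrated gain in accuracy. Keep the equal-attractant controls for speed, and state their drift separately. When the choice of control changes your answer, accept chemotaxis only if gel-only cells consistently move inward.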